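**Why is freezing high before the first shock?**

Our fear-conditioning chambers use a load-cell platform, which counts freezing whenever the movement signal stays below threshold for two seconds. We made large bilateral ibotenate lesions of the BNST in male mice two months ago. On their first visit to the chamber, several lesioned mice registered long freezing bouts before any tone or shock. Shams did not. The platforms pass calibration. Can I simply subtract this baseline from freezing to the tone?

**Best answer**

The telling detail is stillness on first entering a chamber, two months after losing a mostly GABAergic nucleus. Even a nonselective BNST lesion removes inhibitory neurons, which can leave mice epileptic by that time. New surroundings appear to set off attacks. Your platform cannot distinguish fear from a motionless seizure or postictal suppression, and subtraction cannot correct for episodes that come and go.

Add a camera synchronized with EEG, and record lesioned mice and shams for several days at home, then through transfer and the entire session. Frontal and parietal screws against a cerebellar reference, sampled at 1 kHz, will do. Overlay the platform's freezing bouts on the traces. With thresholds drawn from baseline and sham EEG, flag spikes and large discharges that give way to flattening. State how many animals seized, then calculate freezing with and without the stretches between onset and EEG recovery. Check for unexplained deaths too.

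The evidence is sparse and comes from cell-targeted ablation, so your recordings must establish whether it applies. Any difference left over could still reflect chronic epilepsy.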